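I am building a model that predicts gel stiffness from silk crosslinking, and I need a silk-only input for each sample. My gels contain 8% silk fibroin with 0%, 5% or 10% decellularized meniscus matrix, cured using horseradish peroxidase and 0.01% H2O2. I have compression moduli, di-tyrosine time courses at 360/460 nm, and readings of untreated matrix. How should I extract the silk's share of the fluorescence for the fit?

Subtracting untreated matrix is tempting, but reacting matrix can dim for about ten minutes, increasingly with more peroxide. Untreated blanks and starting values miss that.

Run each matrix concentration alone with your usual enzyme and peroxide doses. Find its minimum yourself, since evidence on timing is limited, and calculate F(t) − F(tmin) from that time onward. Add this to silk's F(t) − F(0), then compare the sum with each blend's F(t) − F(0).

The components may interact, so subtraction cannot reliably isolate silk's share. Fit stiffness against the whole blend's signal, and report its departure from the sum.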